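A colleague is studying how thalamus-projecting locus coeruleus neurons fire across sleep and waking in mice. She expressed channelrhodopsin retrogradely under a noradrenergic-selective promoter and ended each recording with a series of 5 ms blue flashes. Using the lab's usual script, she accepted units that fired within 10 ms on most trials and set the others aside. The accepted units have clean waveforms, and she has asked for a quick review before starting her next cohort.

The main change is to let long pulses decide which units are tagged. Her present rule may miss a third to a half of the cells that light can excite, and calling them ambiguous loses them just the same.

Locus coeruleus neurons charge slowly. With the modest photocurrents typical of retrograde labelling, an expressing cell may need tens of milliseconds or longer to fire, and its timing will vary. Her script thus favours high expression. Its purpose is to reject synaptically excited cells, yet selective noradrenergic stimulation appears to inhibit untransduced neighbours.

Her existing flashes cannot reveal all the missed cells, so she should record as follows, piloting and then fixing the repeats, spacing and statistical threshold.

1. Use light while searching, so that quiet cells are found, and collect two minutes of baseline. Expect broad spikes and, if checked under anaesthesia, a burst and pause after contralateral hindpaw pinch.
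2. Present ten to twenty pulses lasting 1 s at about 20 mW. Leave 15–20 s between them, or longer if firing has not recovered.
3. Pair the spike count in each pulse with that in the previous second. Assign a tag when the increase is consistent (paired permutation test, p < 0.01) and evoked spikes match spontaneous ones in shape.
4. Score unchanged or suppressed units as untagged when nearby responses show that light arrived. They may still project to the thalamus. Use ambiguous only for poor isolation, inconsistent responses or doubtful illumination.
5. Add twenty pulses each of 5, 20, 100 and 200 ms, 3–5 s apart. Report latency, jitter and spike probability without removing any tags.
6. Confirm that expression is limited to dopamine β-hydroxylase-positive cells, and test opsin-free mice. Because stimulation can wake an animal, look for unresponsive units beside tagged ones as evidence against general arousal.

The loss estimate is rough, the case against indirect excitation comes from young rat slices, and other groups' findings are mixed. She should test some slow responders by collision from the thalamus.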